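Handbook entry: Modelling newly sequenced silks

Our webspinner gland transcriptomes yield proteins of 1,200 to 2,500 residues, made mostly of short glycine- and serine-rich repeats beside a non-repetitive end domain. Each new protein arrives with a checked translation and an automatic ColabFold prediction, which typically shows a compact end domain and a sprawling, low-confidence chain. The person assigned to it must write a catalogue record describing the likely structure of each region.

1. Count the non-gap sequences at every position of the existing alignment. The default MMseqs2 search can cover the end domain and miss the repeats, probably because it suppresses compositionally biased matches. Uncovered repeats tend to come out as coil in every model.

2. Split the protein into pieces under about 1,000 residues without cutting domains. Leave the repeats unmasked, since masking discards the information you need.

3. Run Jackhmmer on each piece against UniRef90, small BFD and MGnify, and merge the hits. This step matters most. It can recover hundreds of times more sequences, so never record "no similar sequences" from the default search alone.

4. Begin with at least 50% query coverage and 20% identity. These are workable, unoptimised values. Reduce the coverage requirement if it excludes homologues of a short end domain.

5. Overlay the depth profiles from both searches. A larger total helps the repeats only if their own positions gain sequences.

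6. Generate five models with eight ensemble passes and relax them with Amber. Ensemble passes resample the alignment, and they are a separate setting from recycles.

7. Compare topology among models, independent runs and other repeat domains. Retain a recurring fold as a candidate even near pLDDT 50, but disregard its atomic details. The added hits may share only composition, and AlphaFold2 sometimes invents solenoids.

8. Record both searches, with depth and pLDDT by domain. If coil turned into a fold, state that the result depends on the alignment.

9. Check the candidate against diffraction, chemical shifts, NOE contacts and electron microscopy dimensions from the relevant physical state. Circular dichroism cannot decide alone, because polyglycine-II and polyproline-II can resemble disorder.

Support for this procedure is narrow, so let step 5 show whether it adds information for your protein. Expect little where coverage was already deep, and allow that some repeats are truly disordered.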